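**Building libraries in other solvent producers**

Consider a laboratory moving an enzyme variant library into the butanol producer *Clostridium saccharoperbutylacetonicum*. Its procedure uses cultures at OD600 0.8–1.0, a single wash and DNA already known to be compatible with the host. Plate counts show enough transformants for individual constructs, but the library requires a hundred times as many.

Examine culture age first, because dense cultures provide more cells but may transform far less efficiently. In *C. acetobutylicum*, protocols built on harvesting at OD600 0.2–0.25, growing five times the volume and washing twice can improve yield by roughly three orders of magnitude. Those cells reportedly also withstand freezing in 10% DMSO.

Reproducibility between laboratories is mixed, and another species may have a different optimum. Prepare twice-washed cells at OD600 0.2, 0.5 and 1.0, equalize final cell concentration and recovery time, and adopt whichever density gives the most transformants per microgram.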